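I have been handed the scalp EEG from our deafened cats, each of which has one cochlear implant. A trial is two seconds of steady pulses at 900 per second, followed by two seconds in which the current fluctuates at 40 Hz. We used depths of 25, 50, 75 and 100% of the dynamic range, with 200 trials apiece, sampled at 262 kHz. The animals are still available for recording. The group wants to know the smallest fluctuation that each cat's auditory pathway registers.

My first thought is to fit the size of the cortical response at the switch against depth. In human implant users, though, that change response usually vanishes below full depth while modulation is still encoded. If cats are similar, the fit will give inflated thresholds or none. I will test the 40-Hz steady-state response in the modulated half of those trials, since it requires locking to the envelope.

The implant also produces 40 Hz, so I must establish that the signal is neural.

1. I will use the channel behind the unimplanted ear, referenced to the vertex, and confirm that each pulse artifact ends before the next pulse. Before filtering, I will interpolate linearly from 100 µs before each onset to 900 µs after.

2. Each cat needs about five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag in degrees against frequency, divided by 360, is latency in seconds. A value near zero means artifact and an unmeasurable animal. Phase should also agree across depths without sticking at 0° or 180°.

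3. At each depth, I will drop the 5% of modulated segments with the largest peak-to-peak amplitudes and take the 40-Hz Fourier coefficients of the remaining N.

4. From the mean m and covariance S of their real and imaginary parts, I get T² = N·mᵀS⁻¹m. I will test F = (N−2)T²/[2(N−1)] on 2 and N−2 degrees of freedom at p < 0.05, and compare random halves.

5. I will report the shallowest significant depth as an upper bound on encoding threshold, with the noise, SD/√N, and any failures at deeper settings. A missing response does not rule out encoding.

The expected neural latency of 30–50 ms comes from adult humans and may not transfer. Acoustic recordings in hearing cats would give me a reference.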